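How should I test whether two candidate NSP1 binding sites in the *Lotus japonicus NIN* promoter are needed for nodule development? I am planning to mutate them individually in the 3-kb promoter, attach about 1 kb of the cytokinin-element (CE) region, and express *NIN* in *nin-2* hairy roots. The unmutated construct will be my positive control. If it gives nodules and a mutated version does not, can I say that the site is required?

The usual approach is to confirm rescue with a compact enhancer and blame any later loss on the mutated site, but a trimmed enhancer can pass that control and still exaggerate the site's importance. In your system, PACE-mutated constructs form nodules with a 5-kb CE fragment and apparently form none with 1 kb. That absence is supported by pictures, with no total counts behind it. Whether your NSP1 sites show the same dependence is an open question, which these steps will answer.

1. Make the 5-kb CE region your main backbone, as this matters most. Clone the 472-bp core with 2,399 bp upstream and 2,231 bp downstream, and fuse it to the 3-kb promoter driving *NIN*.

2. Prepare an intact version and both site mutants at each CE length. Transform all six into *nin-2* in one batch, with an empty-vector control, so that batch differences cannot pass for length effects.

3. Inoculate with fluorescent *Mesorhizobium loti*. After 21 days, count total nodules and infected nodules separately on every root system, and score root hair infection threads too. Counting only fluorescent nodules would confuse failed infection with failed nodule formation.

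4. Section some nodules. Your scoring is sound if the fluorescent ones contain bacteria and the others do not.

5. Cross-check any infection defect in *nin-15*, which forms nodules and needs no CE fusion. The intact 3-kb promoter should restore infection in nearly all root systems. Include a minimal-promoter control, where the leaky allele gives infected nodules on about one root system in six.

Then decide for each site and each process. If the loss occurs at both lengths, confirm it at the native locus before claiming a requirement. If it occurs only with the short mutated construct, continue with 5 kb and do not describe the site as essential for that process.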